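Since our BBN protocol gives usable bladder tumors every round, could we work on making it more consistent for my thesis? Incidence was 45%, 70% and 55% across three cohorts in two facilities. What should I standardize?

Yes, though your protocol may already be more consistent than it looks. With around 20 mice per cohort, a true incidence of 57% would routinely give anything from about 35% to 80%, so your three results could be sampling noise alone. Put confidence intervals on the counts before changing anything substantial.

I would standardize exposure and timing first. Keep your current concentration, typically 0.05%, and fix both the weeks on BBN and the interval to necropsy, because a few extra weeks can shift incidence and stage considerably. Buy enough of one lot for the thesis if its shelf life allows, use the same water source, and replace solutions in light-protected bottles twice weekly. Weigh bottles to track intake per cage, and make sure automatic watering is disconnected, since a second water source quietly lowers the dose.

Next come the animals. Use one substrain and vendor, start within a narrow age window such as 8 to 10 weeks, and allow one to two weeks of acclimation. Keep sex constant or analyze it separately, as males develop tumors earlier. Match diet, bedding and cage density. One facility is simplest, but if you need both, run every experimental group in each.

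Then fix what counts as a tumor. Inflate and fix all bladders the same way, examine the same number of levels, and have one blinded reader score dysplasia, carcinoma in situ and invasive cancer separately. Decide beforehand how early deaths enter the denominator. Rescoring your three existing cohorts together is the cheapest first step, because it shows whether any of the spread came from scoring.

For future experiments, calculate group sizes assuming about 45% to 50% incidence, randomize cages to concurrent groups, and include cohort in the analysis. If you mainly need more tumor-bearing mice, pilot an endpoint two to four weeks later with close welfare monitoring. For treatment studies, enrolling by ultrasound at a set tumor size will give more uniform groups than enrolling by date.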